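## Slopes can drift despite a deuterated standard

In targeted LC-MS lipid quantification spanning several plates or days, calibration slopes can drift even though they are based on analyte/internal-standard area ratios. In normal-phase/HILIC assays with multiple reaction monitoring, slopes are generally stable, but drift can appear in large batches, most often for sphingolipids. Even a lipid's own deuterated analogue does not guarantee protection.

When samples share this drift, one calibration for the whole run misreads them, because an outdated curve multiplies results by roughly the current slope divided by the slope used. If the slope rises 20%, late samples read about 20% high. Pooling all curves leaves this trend in place.

One possible explanation is that the response ratio itself drifts with run time. Another is that plates differ in preparation, such as the amount of internal standard they receive. Local calibration helps in either case, provided samples and calibrators shift together.

## Calibrate from the nearest curve

Run at least one calibration curve per 96-well plate, spaced evenly among the samples, and calculate each concentration from the curve nearest in injection order. Spread six quality controls (QCs) through each plate, or one every 20–30 samples.

For sphingomyelin d18:1/18:1 measured against its d7 analogue over several days, this can roughly halve the coefficient of variation (CV). Some variation remains, so judge it against the precision you need.

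## Find out what is moving

Reinject sealed aliquots of one calibration series and one pooled QC extract at the start, middle and end of a batch. Calculate the QCs from both the first and the nearest curve.

- If slopes and QC ratios move together, nearest-curve calibration should lower the CV.
- If only slopes move, suspect the calibrators, and recalibrating may add error.
- If reinjections are stable but separately prepared plates differ, suspect preparation.

## Other lipids and methods

Don't assume that the size of the gain carries over to other lipids, or that sphingolipids drift most on every platform. Check first in reversed-phase or shotgun methods and with carbon-13 standards.

## When one curve is enough

Within the linear range and with a negligible intercept, area ratios alone suffice for fold changes between samples prepared together and injected closely interleaved, because their shared slope cancels. For concentrations across plates or days, include a curve on every plate. If slopes and QC ratios stay within replicate scatter, a single or pooled curve is adequate for those plates on that instrument. If they move together, use the nearest curve.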